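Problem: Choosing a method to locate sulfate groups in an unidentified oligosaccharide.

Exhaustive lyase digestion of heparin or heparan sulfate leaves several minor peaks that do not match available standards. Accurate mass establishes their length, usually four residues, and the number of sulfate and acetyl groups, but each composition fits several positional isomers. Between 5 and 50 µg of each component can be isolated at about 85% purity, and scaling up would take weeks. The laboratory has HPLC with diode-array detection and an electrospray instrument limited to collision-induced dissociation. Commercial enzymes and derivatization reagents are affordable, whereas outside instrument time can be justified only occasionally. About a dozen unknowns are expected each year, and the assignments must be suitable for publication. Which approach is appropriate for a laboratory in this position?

The best fit is enzymatic and chemical sequencing with LC-MS readout, reserving outside analysis for unresolved cases. Collision-induced dissociation alone is unreliable because sulfate is lost more readily than the backbone fragments.

1. Redigest a small portion to exclude incomplete digestion. Any disaccharides released can be identified against standards.
2. Treat aliquots of about 0.5 µg with unsaturated glycuronidase, Δ4,5 2-O-sulfatase, both or neither. Loss of 80 Da and a retention change with sulfatase alone indicate terminal 2-O-sulfation. Loss of 158 Da with glycuronidase alone indicates an unsulfated terminal uronate, but resistance is inconclusive, because 3-O-sulfated tetrasaccharides often resist even without 2-O-sulfate. Cross-check untagged material against standards by diode array, where terminal 2-O-sulfate lowers the maximum near 232 nm by about 2 nm.
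3. Tag or reduce the reducing end to orient the fragments. On separate aliquots, use nitrous acid at pH 1.5 to cleave at N-sulfated glucosamines and show how the sulfates are distributed.
4. Fragment highly charged or sodium-exchanged precursors, which retain sulfate better, and seek cross-ring ions that distinguish the remaining positions.

Run a known oligosaccharide alongside, and check that each product accounts for most of the starting peak, since a 15% impurity can yield convincing fragments.

The usual remaining ambiguity is 3-O- versus 6-O-sulfation on glucosamine. Batch those samples for electron detachment or negative electron transfer dissociation, which suits low-microgram amounts. NMR justifies scaling up when a structure is new or the conclusion depends on internal uronate stereochemistry. For publication, support each assignment with two independent observations and label inferred positions as such.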